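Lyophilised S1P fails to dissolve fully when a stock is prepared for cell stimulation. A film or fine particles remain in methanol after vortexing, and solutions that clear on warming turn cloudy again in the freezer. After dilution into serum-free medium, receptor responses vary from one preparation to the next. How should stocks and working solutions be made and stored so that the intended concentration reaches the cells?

Deliver the S1P on fatty acid free BSA, and use methanol only to make dried aliquots. S1P dissolves poorly in cold methanol and is lost to plastic and precipitation in protein-free medium, which probably explains your variable responses.

1. Suspend the whole vial at 0.5 mg/mL (about 1.3 mM) in 95:5 methanol:water. Warm to 45 to 65 °C in capped glass, with bath sonication, until no film or particles remain.
2. While it is warm and clear, dispense into glass vials and dry under nitrogen. Store sealed at −20 °C or below.
3. Add 4 mg/mL fatty acid free BSA in PBS to give 125 µM, or 1.05 mL per 50 µg. Incubate at 37 °C for 30 minutes, vortexing occasionally.
4. Use fresh, or freeze single-use portions and rewarm to 37 °C.
5. Dilute on the day in medium containing 0.1% fatty acid free BSA, using low-binding tubes. Keep BSA constant across doses and vehicle controls, and stick to one lot.

Your cloudy stocks are probably usable if you warm them until completely clear before pipetting. If albumin must be excluded, dilute warm methanol stock immediately before use, keeping methanol at or below 0.1%, and expect some loss.

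Compare dose responses from two independently prepared aliquots. If they still disagree, measure the final medium by LC-MS/MS.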